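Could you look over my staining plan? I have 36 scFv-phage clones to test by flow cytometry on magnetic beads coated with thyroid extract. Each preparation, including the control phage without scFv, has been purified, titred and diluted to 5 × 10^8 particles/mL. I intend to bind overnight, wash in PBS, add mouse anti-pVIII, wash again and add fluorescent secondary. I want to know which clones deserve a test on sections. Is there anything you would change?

Your order of steps is fine. Washing before anti-pVIII causes trouble when supernatants of unknown titre share one threshold. The richest wells leave more phage stuck nonspecifically to the beads and can pass as binders, which is when it helps to add the antibody with free phage still present. Your clones and control are all at the same modest concentration, so no clone gains from having produced more phage.

Bind overnight at 4°C, using equal volumes of phage and equal amounts of beads throughout. Wash in PBS, add anti-pVIII at 1 µg/mL and shake for an hour at room temperature. Wash again, stain with secondary at about 4 µg/mL and collect 10,000 events per sample.

Run the control in replicate, and include a known binder if you have one. Divide each clone's geometric mean fluorescence by the control average. A ratio of two is a reasonable, if arbitrary, line for moving on to sections. Avoid reading the ratios as affinities, since antigen abundance and scFv display still differ between clones.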